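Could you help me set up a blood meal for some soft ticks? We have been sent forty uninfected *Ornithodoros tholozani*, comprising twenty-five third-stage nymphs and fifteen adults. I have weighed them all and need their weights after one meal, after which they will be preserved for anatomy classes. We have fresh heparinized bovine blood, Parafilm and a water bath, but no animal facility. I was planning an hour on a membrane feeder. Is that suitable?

Yes, go ahead with the membrane. This species gives trouble at the larval stage, when the ticks seem too small to attach and are fed by overnight immersion in blood instead. Your shipment contains only older nymphs and adults, which can feed through Parafilm, and you will have no offspring to rear.

Check that the blood is no more than a week old and PCR-negative for *Borrelia*. In a fume hood, extract lipids from acaricide-free dog hair with 2:1 chloroform and methanol. Coat the side of the film that the ticks will touch, and let the solvent evaporate completely. Use hair from one dog throughout, as the donor may matter, although evidence for that is thin.

Sort the ticks by stage into groups of five, giving five groups of nymphs and three of adults. Offer each group 1.5 mL of blood at 37°C for an hour. Leave the film intact, since needle holes are needed only for first-stage nymphs. Then record which ticks engorged and weigh them at a consistent interval after feeding.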